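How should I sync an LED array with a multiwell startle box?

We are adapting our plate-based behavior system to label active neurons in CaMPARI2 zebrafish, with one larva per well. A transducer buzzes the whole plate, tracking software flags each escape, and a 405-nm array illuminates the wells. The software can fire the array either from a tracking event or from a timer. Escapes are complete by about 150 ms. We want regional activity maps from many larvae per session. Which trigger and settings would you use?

Use the timer, and set it to fire 750 ms after the buzz for a duration of 250 ms. Firing straight from a tracking event sounds more precise, but it puts the light too early. The indicator's readiness to convert lags the behavior, making 500-750 ms a good starting range. Even at 250 ms, expect less contrast and larger differences from larva to larva.

People's success with this varies, so validate it in your box. Run separate plates at 250, 500, 750 and 1,000 ms, with ten or so larvae on each. Decide beforehand which sound-responsive regions to score, and take the onset with high enrichment and little spread.

Aim for approximately 100 buzzes, one every 45 s. Put a power meter at several well positions, since arrays can be uneven and you want about 1.1 W/cm². Add a control plate whose flashes end exactly as the buzzes begin, and use your tracking to confirm similar escape rates.

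Once the brains are registered, each region's enrichment is log2(R / median control R), where R is its red/green ratio.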